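What cells were fed earlier can govern what they do now. I have been reading about p53, a protein that peroxide ties into complexes. Cells raised in high glucose show almost none, even if moved to plain buffer for the exposure, probably because their fuel lets them keep undoing the bonds.

Then there is Haemophilus influenzae. Sensitive strains from a starter poor in the nutrient heme give unreliable RNA while still multiplying in depleted broth, probably as their stores empty. Both assays inherit something from the preceding culture.

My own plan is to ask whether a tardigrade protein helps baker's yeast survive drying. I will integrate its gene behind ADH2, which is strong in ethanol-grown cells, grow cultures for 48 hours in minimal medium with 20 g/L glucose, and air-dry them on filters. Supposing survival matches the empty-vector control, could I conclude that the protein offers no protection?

I am trusting a measurement made after a different diet, although diets leave lasting states. My cells will be consuming ethanol, but only after running out of glucose. As with p53, a negative result might describe the preparation, and I could dismiss a protein that was barely made.

Analogy cannot give me the size, but limited reporter evidence does: ADH2 is about thirtyfold weaker after this shift than on ethanol alone. Restricted protein synthesis may handicap late starters. I want to keep this culture regime, so I will change promoters. SSA1 and HXT7 rise across the shift, peaking near 48 and 24 hours, making SSA1 my first choice. I will follow both with GFP in my medium, and blot for the real protein just before drying.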